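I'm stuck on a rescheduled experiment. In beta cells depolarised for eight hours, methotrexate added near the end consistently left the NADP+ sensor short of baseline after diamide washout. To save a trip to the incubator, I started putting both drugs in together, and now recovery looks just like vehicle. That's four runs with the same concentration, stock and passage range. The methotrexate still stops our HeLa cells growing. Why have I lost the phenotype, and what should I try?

The new timing is the likeliest cause. Brief methotrexate inhibits folate cycling, but prolonged exposure can also inhibit NAD kinase, which makes NADP+. Keep the full eight hours of depolarisation and go back to adding methotrexate for the last hour. The HeLa result makes a dead stock unlikely.

There are three explanations worth considering:

- The extra NADP+ never forms. Depolarisation appears to enlarge the NADP+ pool while recruiting folate cycling to reduce it. Late methotrexate leaves that extra NADP+ oxidised, so the sensor stops short of baseline, whereas methotrexate throughout may stop it being made. This fits best, but is unproven, so measure the pool.
- The cells compensate. Eight hours gives them time to draw more NADPH from G6PD, IDH1 or malic enzyme, whereas late addition catches them still relying on folate.
- Something else changed with the schedule. The late addition may also have brought fresh medium or cooling, or methotrexate may now be missing from the imaging buffer.

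To separate these, run depolarised cells side by side with vehicle, late methotrexate, methotrexate throughout, and methotrexate throughout plus a fresh late dose. Include resting cells with and without late methotrexate. Give every dish the same handling, keep the drug in the diamide and washout buffers, and measure total NADP(H) per protein in sister wells before diamide. Compare recovery rate and final plateau separately, without forcing fits back to baseline, because late methotrexate can lower the plateau without changing the half-time. Check raw baselines too, since normalising can hide a shift.

If only late addition works, timing is confirmed. A pool that rises with depolarisation but stays small under prolonged methotrexate supports blocked NADP+ synthesis. If the pools match, test compensation with a partially inhibitory dose of G6PDi-1, which should hurt the prolonged group more than vehicle. If the top-up restores the phenotype, suspect inadequate exposure. If even the original schedule fails, make fresh diamide, check washout speed and confirm that depolarisation still raises calcium.

Keep those four runs, because the contrast between brief and prolonged inhibition could be a result in itself. To save the trip, add methotrexate at the microscope, keeping your original interval before diamide.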